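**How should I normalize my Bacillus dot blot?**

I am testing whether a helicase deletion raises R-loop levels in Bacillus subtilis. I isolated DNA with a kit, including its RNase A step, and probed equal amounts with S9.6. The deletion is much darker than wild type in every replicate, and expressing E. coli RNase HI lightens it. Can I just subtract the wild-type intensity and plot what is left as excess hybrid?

**Best answer:** That subtraction assumes every strain carries the same background, which may be untrue. S9.6 also detects double-stranded RNA, and folded RNA can come through the kit intact. Worse, it can be most plentiful in an R-loop-prone strain and decline when RNase HI is expressed. Your rescue and your replicates would look equally convincing either way.

Give each sample its own background measurement:

1. Set up two tubes with roughly 300 ng DNA each in RNase III buffer.
2. Put about 2 units of RNase III in both, and add RNase H to the second.
3. Leave them at 37°C for three hours, clean up by phenol/chloroform and ethanol precipitation, and spot half of each on the same membrane.
4. Plot the first spot minus the second.

The second should be almost invisible. If it persists, use more enzyme, and never score the leftover as hybrid.

The bacterial evidence for this artifact comes from E. coli and is unquantified, so add a mock digest to see its size in Bacillus. Your deletion may well retain a real excess.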